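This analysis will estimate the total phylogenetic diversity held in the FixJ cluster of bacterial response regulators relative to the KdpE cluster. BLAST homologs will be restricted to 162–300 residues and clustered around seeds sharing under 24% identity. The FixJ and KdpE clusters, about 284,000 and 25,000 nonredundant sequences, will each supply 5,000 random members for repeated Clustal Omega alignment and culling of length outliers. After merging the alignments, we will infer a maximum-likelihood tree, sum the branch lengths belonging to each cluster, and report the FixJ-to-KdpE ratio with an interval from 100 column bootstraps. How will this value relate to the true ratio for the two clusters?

A random draw of 5,000 should capture each cluster's major lineages, and another draw would probably give a similar total. However, summed branch length grows with every distinct sequence added, and we are sampling about 20% of KdpE but only 1.8% of FixJ. The measured ratio will match the true one only if both samples recover the same fraction of their cluster's branch length. Near saturation they might, but nonredundant sequences keep contributing terminal branches, so much more of FixJ's diversity will be missing.

As a rough illustration, if diversity grew with the square root of sequence number in both clusters, the ratio would be about 3.4-fold too low. Column bootstraps cannot reveal this, because they reuse the same sequences. Estimating the totals would require fuller trees or cautious extrapolation from rarefaction curves.

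The value will therefore compare diversity at equal sampling depth and underestimate the true FixJ-to-KdpE ratio, probably severalfold.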